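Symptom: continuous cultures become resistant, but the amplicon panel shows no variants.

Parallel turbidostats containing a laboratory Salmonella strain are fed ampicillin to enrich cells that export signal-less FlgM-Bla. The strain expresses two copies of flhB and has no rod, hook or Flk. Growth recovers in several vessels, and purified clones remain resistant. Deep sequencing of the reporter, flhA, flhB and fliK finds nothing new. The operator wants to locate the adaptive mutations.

The natural response is to sequence deeper or add more regulators. That misses the likely causes, because masking flhB favors rare export routes in liquid just as on plates. Add secY, fliQ, fliP and fliR to the panel, and delete fliP in clones from each vessel. Continued resistance suggests secY (prl) export through Sec, potentially half of independent mutants, although competition will skew proportions. Lost resistance suggests a partly impaired flagellar pore that lets FliK flip the switch without any structure. Check that deleting fliK or restoring flk also removes resistance.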